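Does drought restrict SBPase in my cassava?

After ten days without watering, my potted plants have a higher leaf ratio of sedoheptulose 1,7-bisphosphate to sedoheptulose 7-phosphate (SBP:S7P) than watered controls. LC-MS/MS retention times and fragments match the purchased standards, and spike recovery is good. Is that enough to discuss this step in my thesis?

Not yet. Roughly half of cassava's apparent SBP can be inactive or a lookalike compound, however well the standards match. Whether drought changes that share is unknown.

Feed both groups ambient-level ¹³CO₂ under growth conditions, freeze-clamping unshaded leaves at intervals up to an hour. Check that S7P labels well. At the plateau, after natural-abundance correction, multiply each metabolite's amount by its fraction carrying any label. Present the recalculated ratio with the original, noting that it assumes complete turnover of the active pool alone.

If you cannot label, discuss only findings that persist without SBP.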